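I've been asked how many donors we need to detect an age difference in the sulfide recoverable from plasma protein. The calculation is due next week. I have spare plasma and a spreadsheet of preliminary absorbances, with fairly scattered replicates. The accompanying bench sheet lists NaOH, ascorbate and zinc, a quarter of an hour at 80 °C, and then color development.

My donor count will scale with variance divided by the squared difference, so I need trustworthy readings first. These probably understate the signal, because ascorbate depresses recovery in hot NaOH, and the release never required reduction anyway. NaOH may be adding scatter as well.

I'll remeasure the spare plasma without ascorbate, switching to 0.2 M trisodium phosphate with 0.12 M SDS and roughly 40 mM zinc present from the outset. The closed tubes get a full 45 minutes of shaking at 95 °C. Then I'll estimate the variance from those values.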